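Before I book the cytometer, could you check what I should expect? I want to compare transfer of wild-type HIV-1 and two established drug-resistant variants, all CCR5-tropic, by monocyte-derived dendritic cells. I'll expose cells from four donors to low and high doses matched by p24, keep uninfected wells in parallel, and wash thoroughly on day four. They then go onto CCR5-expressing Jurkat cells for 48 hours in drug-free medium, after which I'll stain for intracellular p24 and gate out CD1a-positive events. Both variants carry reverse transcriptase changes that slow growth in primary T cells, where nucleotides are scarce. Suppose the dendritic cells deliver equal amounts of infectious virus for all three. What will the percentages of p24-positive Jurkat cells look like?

Picture a virion leaving a washed dendritic cell on day four. It crosses a contact with a Jurkat cell, binds CD4 and CCR5, and fuses, none of which depends on its reverse transcriptase changes. Over the next several hours it must copy its genome, and this is where a variant could fall behind and look poorly transferred. In a primary T cell, its enzyme would spend longer waiting for nucleotides. Here it finds itself in a rapidly dividing, transformed cell with a plentiful supply, and no drug is present. The condition that exposes its weakness has largely gone.

It then integrates, and its host becomes p24-positive roughly a day after entry. Its progeny have time for perhaps one more round before you fix the cells, so a residual disadvantage has little chance to compound. A twofold gap would need a loss of roughly 30% in each of two rounds, or 50% in one. That is more than I would expect from a nucleotide-dependent defect in Jurkat cells. The variants might struggle during their earlier stay in nucleotide-poor dendritic cells, but your assumption of equal delivery already takes care of that.

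Alternatively, the virion could stay on a dendritic cell stuck to a Jurkat cell and be counted without infecting anything. Your CD1a gate, together with singlet gating, should remove most such events. Free virions bound to Jurkat cells generally stain much more dimly than productive infection, and should do so similarly for all three viruses.

You should therefore see about the same percentage of p24-positive Jurkat cells for wild type and both variants within each donor and dose. The high dose should give more than the low, uninfected wells should sit at background, and absolute levels may vary considerably between donors. I would book the cytometer as planned.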